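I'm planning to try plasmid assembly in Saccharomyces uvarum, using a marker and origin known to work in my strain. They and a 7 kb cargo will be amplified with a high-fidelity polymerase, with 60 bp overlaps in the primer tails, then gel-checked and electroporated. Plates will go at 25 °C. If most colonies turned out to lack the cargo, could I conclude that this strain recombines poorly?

Most people would ask whether the plasmid can be maintained, but your marker and origin already work there. The weaker link is that mobility alone vouches for your starting material. Whenever a desired molecule and an unfinished version migrate together, the band exaggerates how much you have. In assays of lipid attachment to the protein LC3B, for instance, a soluble intermediate can run with the product and make inactive reactions look productive.

Cargo missing an entire overlap would be under 1% shorter. If the cells closed the backbone without it, you'd blame their recombination machinery for a fault in your DNA.

So that result wouldn't be enough. In S. cerevisiae, long amplicons of apparently correct size probably can lack their ends, a bigger obstacle than polymerase errors. That is inferred from one cassette, so treat it as something to exclude in your system. Use each purified, diluted fragment as template with primers of about 20 bases at its outermost positions. Don't reuse the tailed ones, which would repair it. Include a no-template reaction and, if available, a correct assembly. When that control amplifies and the cargo doesn't, change enzyme, even sacrificing some fidelity. PrimeSTAR GXL is a reasonable start. Retest and repeat the transformation, remembering that a pass shows only that some molecules are whole.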